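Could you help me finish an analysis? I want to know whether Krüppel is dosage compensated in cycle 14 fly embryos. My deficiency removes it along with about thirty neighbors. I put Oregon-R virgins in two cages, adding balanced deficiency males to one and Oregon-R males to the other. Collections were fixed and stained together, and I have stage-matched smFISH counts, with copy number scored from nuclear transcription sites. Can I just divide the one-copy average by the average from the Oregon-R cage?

Yes, you can. That comparison becomes misleading when the mothers carry a multigene deficiency. Their eggs may differ in ways that boost even a zygotic gene, so that incomplete compensation passes for full recovery. One then needs crosses in both directions, with the estimate taken from deficiency fathers.

Your deficiency already came through the males, and both cages had Oregon-R mothers. Maternal genotype is therefore the same across your comparison, and you can analyze the data you have.

1. Reduce each embryo to one value, such as mean transcripts per cell within a consistently defined Krüppel domain.
2. Divide the mean of the one-copy embryos by the mean of the controls to get R.
3. Report 2R − 1 as the share of missing expression restored. An R of 0.5 means no compensation, and an R of 1 means complete compensation.
4. Resample embryos with replacement within each group, recalculate both quantities, and take the central 95% of the values as your intervals.

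If the interval for R lies wholly between 0.5 and 1, read it as partial compensation.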